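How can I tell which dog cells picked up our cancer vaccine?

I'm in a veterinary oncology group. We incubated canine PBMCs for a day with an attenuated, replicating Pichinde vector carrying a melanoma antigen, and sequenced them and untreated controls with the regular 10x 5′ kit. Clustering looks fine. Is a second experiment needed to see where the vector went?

The usual instinct is to start over with virus-specific primers, since arenaviruses don't polyadenylate their RNA. Realign first. Plain oligo-dT in that kit detects Pichinde and LCMV vectors in something like a third of cultured human monocytes after a day. Put the NP, GP, L, Z and antigen coding sequences into your dog reference as genes, recount, and take the fraction of each cluster with any vector gene. Check untreated cells and empty droplets for background. This isn't established in dogs, so confirm one sample by staining for NP.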